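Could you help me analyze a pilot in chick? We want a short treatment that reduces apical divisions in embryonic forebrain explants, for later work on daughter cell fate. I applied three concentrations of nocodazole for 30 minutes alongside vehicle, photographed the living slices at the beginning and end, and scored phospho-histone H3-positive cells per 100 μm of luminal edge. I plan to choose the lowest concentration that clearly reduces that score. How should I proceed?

A count per unit length falls whenever the length grows, even if every cell is still there. In mouse cortex, brief nocodazole can flatten the wall and extend the apical edge by roughly 20–30%, lowering the score by about a fifth. Your rule could therefore select a dose that merely spreads the tissue. Findings differ among labs and may not transfer to chick, so test this first.

1. Follow the luminal curve between the same two landmarks in your beginning and end photographs.
2. For every concentration separately, calculate s = (treated end/beginning length) / (vehicle end/beginning length).
3. Rescore each explant as s × 100 × count / traced length in μm.
4. Look for wall thinning or larger ZO-1 outlines as independent evidence of spreading.
5. Tabulate the raw score, s and the new score, with error bars that include the uncertainty in s.

Choose a dose only if its deficit survives this adjustment. Before starting the fate experiments, track nuclei live at that dose, because the drug may both reduce arrivals and hold cells in mitosis.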